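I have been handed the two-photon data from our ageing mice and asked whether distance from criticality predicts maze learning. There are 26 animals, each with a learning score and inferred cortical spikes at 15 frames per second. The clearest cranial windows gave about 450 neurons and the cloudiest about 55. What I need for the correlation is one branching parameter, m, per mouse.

My instinct is to use every neuron, since multistep regression supposedly tolerates subsampling. But following fixed cells and summing their spikes into slow frames biases m downward, severely below roughly 100 neurons. If poor learners have cloudier windows, I could manufacture a correlation.

So I'll refit random subsets of several sizes and plot m against count for each mouse. With scores hidden, I'll choose one count where the curves level off, provisionally 125 or more, and report mice excluded for falling short. Each remaining mouse's average over repeated draws at that count goes into the correlation.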